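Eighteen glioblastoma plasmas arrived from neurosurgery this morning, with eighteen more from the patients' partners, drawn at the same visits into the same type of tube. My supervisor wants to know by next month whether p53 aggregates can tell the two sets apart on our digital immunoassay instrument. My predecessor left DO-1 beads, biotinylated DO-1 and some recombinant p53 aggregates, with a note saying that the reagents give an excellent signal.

That note only tells me the reagents see aggregates. With DO-1 on both sides they can also see ordinary p53 dimers and tetramers, so the partners will probably read nearly as high as the patients. I will order biotinylated PAb240, which binds a site exposed by unfolding, and compare the two detectors on these plasmas.

For each measurement I will bath-sonicate 20 µL plasma in ice water for five minutes, add 80 µL diluent, and capture on DO-1 beads for 30 minutes at 30°C. Then come 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase for ten minutes each, with washes after every step.

My choice will rest on which detector separates patients from partners and puts the partners near the blank. PAb240 may give several times less signal in plasma, and lose on recombinant aggregates, while still being the right choice.

Afterwards I will normalise to total protein, check extreme readings for anti-mouse antibodies, and image pull-downs, since unfolded monomers could contribute. I must also tell my supervisor that a raised value establishes neither TP53 mutation nor glioblastoma specifically.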